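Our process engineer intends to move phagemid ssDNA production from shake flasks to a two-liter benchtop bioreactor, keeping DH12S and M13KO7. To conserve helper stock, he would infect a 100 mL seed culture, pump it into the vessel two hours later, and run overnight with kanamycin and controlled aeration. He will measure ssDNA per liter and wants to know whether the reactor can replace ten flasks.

Most people would infect the seed and trust the reactor to multiply the producing cells. In flasks, however, diluting infected DH12S and regrowing it can yield no detectable ssDNA, even with generous helper. Infecting the whole volume while thin is also costly, giving several-fold less than infection near OD600 0.6. A reactor might change this picture, but a poor run could easily be blamed on the equipment when the schedule was at fault.

Reports from different labs do not agree, so he should start with duplicate 20 mL infections at OD600 0.1 and 0.6, at three phage per cell. Two hours later, he should dilute part of each dense culture twentyfold. After overnight selection, he can precipitate equal supernatant samples, digest them with proteinase K, and compare ssDNA by gel.

If dilution proves harmless, the infected seed can stay. If it hurts, he should seed with uninfected cells, grow the two liters to 0.6, add about 3 × 10¹² plaque-forming units, and judge the reactor on that run, with no further medium added.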